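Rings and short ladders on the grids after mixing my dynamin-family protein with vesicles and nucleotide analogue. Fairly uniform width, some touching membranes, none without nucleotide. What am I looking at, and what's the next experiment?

Most likely these are nucleotide-induced oligomers of your protein, with rings seen face on and ladders being stacked rings or short helices seen from the side. Uniform width and nucleotide dependence both argue for ordered assembly. They may not need the membrane, though, since many dynamin-family proteins assemble in solution and can simply land beside vesicles on a grid.

The next experiment is to leave out the vesicles. I'd do it this way:

1. Prepare protein plus analogue with and without vesicles, keeping concentration, salt and timing identical. If the structures persist without lipid, they are solution polymers. If they need lipid, they are probably membrane-nucleated assemblies or short coated tubules.
2. Include vesicles plus analogue without protein. Stacked lipid can look like ladders in negative stain, particularly with phosphotungstate.
3. Measure about fifty of each form, which you can do on your existing images. A ring diameter matching the ladder width supports two views of one assembly. A coated tubule should be continuous with a vesicle and often has a different width.
4. Run the same reactions through a sucrose flotation gradient, with analogue throughout. Protein that rises with the lipid is bound, whereas pelleting would bring down free polymers too.

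If they turn out to be solution polymers and you want coats, lower the protein to about 1 to 2 µM, keep salt near 150 mM and incubate with vesicles for ten minutes before adding the analogue. This gives the membrane a chance to nucleate assembly. If binding remains weak, increase the anionic lipid or include your protein's preferred one, such as PI(4,5)P2 for dynamin or cardiolipin for Drp1. If yours is farnesylated GBP1 with GDP·AlFx, it can favour free polymers over coating Folch vesicles even with extra anionic lipid, so try brain polar lipid extract or Folch with 25% cholesterol. That preference varies between labs, so check it by flotation. Preformed lipid nanotubes are a good fallback for proteins that favour high curvature.

Once you see convincing decoration, move to cryo-EM, which can show whether a bilayer runs inside the ladders. Take samples at about two and thirty minutes as well, because short ladders may just be early intermediates.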